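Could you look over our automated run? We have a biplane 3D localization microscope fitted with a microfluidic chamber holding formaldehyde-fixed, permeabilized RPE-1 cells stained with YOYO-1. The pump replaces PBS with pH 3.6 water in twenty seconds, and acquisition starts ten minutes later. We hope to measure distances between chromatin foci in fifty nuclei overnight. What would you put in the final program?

Remove the acid flush. Such a fast change can shrink fixed nuclei by roughly 40% in volume, even without salt, shortening your distances. Instead, load fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, stop the pump and seal the chamber. Program a three-to-five-hour wait, following pH toward 3.7 in a duplicate. Acquire when fluorescence reaches about 20% and single flashes appear. Expect less distortion and cleaner localizations. Evidence for the size of the shrinkage is limited, so compare confocal volumes of the same nuclei before and afterward.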